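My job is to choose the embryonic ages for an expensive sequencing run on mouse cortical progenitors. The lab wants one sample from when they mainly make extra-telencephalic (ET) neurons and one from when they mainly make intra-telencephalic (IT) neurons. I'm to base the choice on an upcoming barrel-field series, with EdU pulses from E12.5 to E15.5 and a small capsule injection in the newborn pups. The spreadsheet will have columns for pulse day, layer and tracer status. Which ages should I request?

Whatever identity I give these neurons will be passed on to the progenitor samples, so the sorting has to come first. The tempting move is to read tracer-negative as IT. But a small capsule injection misses essentially everything born at E12.5, so that day would look like pure IT production without a single IT axon having been traced. We might then hunt for IT genes in progenitors making something else. Relabeling the day ET is also unsupported, although callosal tracing misses those cells too.

I'll ask for a P5 callosal fill in a second color, opposite the capsule injection, with collection at P10. That gives me a workable positive IT label, though I can't claim it is proven more accurate than exclusion. Within each tracer and layer, I'll divide traced EdU-positive cells per section on each day by their total across days.

I expect an ET peak at E13.5 and an overlapping, later callosal curve, so the samples will be enriched rather than pure. I'll request ages from those two curves and keep the unclassified E12.5 cohort out of the ET-versus-IT contrast.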